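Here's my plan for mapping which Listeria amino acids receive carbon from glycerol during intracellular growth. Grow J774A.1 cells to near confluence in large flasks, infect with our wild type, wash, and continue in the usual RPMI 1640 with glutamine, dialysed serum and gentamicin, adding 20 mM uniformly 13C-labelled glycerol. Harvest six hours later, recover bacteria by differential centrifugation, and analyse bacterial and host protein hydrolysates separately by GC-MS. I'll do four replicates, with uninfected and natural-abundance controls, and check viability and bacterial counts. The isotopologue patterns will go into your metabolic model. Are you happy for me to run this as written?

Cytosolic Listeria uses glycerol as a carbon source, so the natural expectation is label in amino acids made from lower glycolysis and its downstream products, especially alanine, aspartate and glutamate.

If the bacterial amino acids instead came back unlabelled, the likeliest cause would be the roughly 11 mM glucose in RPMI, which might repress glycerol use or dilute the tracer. It might also keep the tracer from entering the macrophage at all. Dilution would leave weaker but usable patterns, whereas failed delivery would give the model zeros that say nothing about bacterial metabolism.

Reasoning cannot choose between these. It has been found experimentally that in J774A.1 cells even 2.5 mM glucose can abolish labelling from glycerol in both host and bacteria, while the cultures stay healthy. The evidence is limited and the mechanism unproven, but ordinary RPMI should be expected to fail, and merely lowering its glucose is unlikely to help.

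The medium therefore needs changing before you run this. Grow the cells with glucose as usual. At infection, wash them and switch to glucose-free RPMI containing 20 mM uniformly labelled glycerol and 2 mM glutamine. Keep the serum dialysed, and make every later wash and the gentamicin medium glucose-free. Harvest at about six hours, because these cells tolerate prolonged withdrawal poorly, and compare viability and counts with a glucose-fed infection.

Analyse one flask before committing all four replicates. Bacterial alanine and aspartate labelled well above the host's would support direct use, while two blank fractions would point to failed delivery. Enter the patterns in the model as measurements from glucose-deprived cells, since withdrawal may increase the bacteria's reliance on glycerol.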